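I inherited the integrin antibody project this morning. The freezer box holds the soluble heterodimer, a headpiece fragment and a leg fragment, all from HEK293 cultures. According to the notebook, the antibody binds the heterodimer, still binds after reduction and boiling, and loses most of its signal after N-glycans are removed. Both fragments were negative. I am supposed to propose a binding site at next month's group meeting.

A quick write-up would wrongly treat both fragments as ruled out. A constituent domain can bind strongly when its larger fragment fails, even with matching host cells. I don't know how likely that is, so I'll put the individual domains on one plate with the heterodimer.

Any hit gets a separate knockout at every N-glycan site, with no skipping of complex ones. Then I'll rebuild the mutations that reduce binding in the heterodimer, individually and in combination. If that binding holds, my slide will claim only recognition of an isolated domain.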